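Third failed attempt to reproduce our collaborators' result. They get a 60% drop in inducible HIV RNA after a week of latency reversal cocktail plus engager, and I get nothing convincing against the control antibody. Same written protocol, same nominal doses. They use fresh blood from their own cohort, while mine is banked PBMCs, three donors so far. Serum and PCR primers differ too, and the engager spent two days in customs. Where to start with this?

Start by testing your engager on Env-positive targets with your thawed effectors. My best bet is that the banked cells are killing or reactivating poorly, and this checks the shipment too. Run a 24 to 48 hour dose response with fresh and thawed effectors, including control antibody and Env-negative targets. Killing with only fresh effectors implicates your cells, while failure with both points to the engager.

I'd work through the causes in this order.

1. Thawed cells may be underperforming. Rest them overnight, recount, and match the collaborators' actual ratio of live effectors to targets. Check CD69 at 24 hours if your cocktail should induce it, and compare HIV RNA with cocktail versus vehicle during the first week. Without reactivation, the engager has little to see.

2. Your assay may be too noisy to show a 60% drop. Look at your existing control wells today. If they vary severalfold or sit near the quantification limit, three donors can't settle this. Prescreen for strong induction and aim for six or more wells of a million CD4s per arm.

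3. Your donors' viruses may lack the epitope. Compare subtypes, and ask whether the collaborators selected their donors and how many failed to respond. Cells from a known responder are the quickest check.

4. If the cocktail contains a PKC agonist, that alone can lower restimulated RNA in some donors, which may hide the engager's effect. Restimulate vehicle and cocktail-only arms from every donor. Where the cocktail alone causes a drop beyond replicate noise, report a null as inconclusive and add donors.

5. The engager may have lost activity. Two days in customs is usually harmless if it stayed cold, but compare its potency with a new aliquot if killing is weak. Use carrier protein for dilute stocks, which can stick to plastic.

6. Serum and primers come last. Serum can alter activation and free drug levels, so borrow their lot. Primer differences should affect both arms similarly unless they push you toward the detection limit, which swapping RNA samples will reveal.

If that doesn't resolve it, have them split one responder's draw, run it fresh and frozen, and send you matching vials with their reagents. Failure in both frozen runs implicates freezing. If only yours fails, watch each other's handling over video.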